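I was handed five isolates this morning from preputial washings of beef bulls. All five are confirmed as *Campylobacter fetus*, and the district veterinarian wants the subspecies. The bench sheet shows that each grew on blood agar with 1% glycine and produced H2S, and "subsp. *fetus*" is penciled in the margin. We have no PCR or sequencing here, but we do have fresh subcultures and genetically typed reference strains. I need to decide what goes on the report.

I should run a glycine series and accept subsp. *fetus* only where there is growth above 1.1%. Subsp. *venerealis* can tolerate up to 1.1%, so our plate did not exclude it. The H2S result does not help, because its biovar intermedius is positive too. Copying the penciled name could hide a notifiable venereal infection.

I will pour plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v). The closest steps differ by just 1 g/L, so I must count the blood in the final volume. Each isolate goes onto duplicate plates from a McFarland 1 suspension, for about three days of microaerobic incubation at 36–37°C.

The cutoff rests on limited evidence and this spacing is unvalidated, so I will include our typed *fetus*, classical *venerealis* and intermedius strains. I can trust the run only if all grow without glycine and *fetus* alone grows above 1.1%.

Then I will note each isolate's highest concentration with clear growth, and test selenite reduction and H2S production in cysteine medium. Growth at 42.5°C is too inconsistent to use.

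- Growth above 1.1% with both reactions positive points to subsp. *fetus*.
- No growth above 1.1% with both positive points to biovar intermedius.
- No growth above 1.1% with both negative points to classical *venerealis*.

I will repeat or refer anything borderline or outside these patterns. My report will list the concentrations and call each name presumptive. Any *venerealis*, and any result bearing on breeding certification, goes out for genetic confirmation. There, ISCfe1 indicates *venerealis*, with *tcyB* present in intermedius and deleted in classical strains. Genome phylogeny can resolve the rare exceptions.

For today, all I can tell the veterinarian is "*C. fetus*, subspecies undetermined; *venerealis* not excluded."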